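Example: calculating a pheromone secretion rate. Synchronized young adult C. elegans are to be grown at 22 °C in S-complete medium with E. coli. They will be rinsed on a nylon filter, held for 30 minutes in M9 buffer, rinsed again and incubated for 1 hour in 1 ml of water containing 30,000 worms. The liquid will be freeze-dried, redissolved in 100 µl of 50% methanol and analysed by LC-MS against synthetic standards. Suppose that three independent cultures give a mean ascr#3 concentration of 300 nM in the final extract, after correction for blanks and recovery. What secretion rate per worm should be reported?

First convert the concentration into an amount. The measurement refers to the final 100 µl extract, so the amount of ascr#3 is 300 nmol/l × 0.0001 l = 0.03 nmol, or 30 pmol. Freeze-drying concentrated the sample tenfold, so the original 1 ml contained 30 nM, which is the same 30 pmol. Blanks and recovery have already been accounted for and need no further correction.

Before calling this secretion, consider whether it could be pheromone carried over from the growth medium, where it has been accumulating for days. That would require an appreciable volume of medium to survive the washes. As a rough illustration, if each filter rinse left 1% of the previous liquid, two rinses would dilute it ten thousandfold, even before counting the M9 step. Medium containing 1 µM would then contribute about 0.1 nM, against the 30 nM collected. The 30-minute hold also lets the worms clear most of their gut contents. Carry-over is too small to alter the result.

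Now divide by the number of animals and the collection time. Only the final hour counts, because anything released into the M9 was discarded. This gives 30 pmol ÷ 30,000 worms ÷ 1 hour = 0.001 pmol per worm per hour.

The rate to report, with the standard deviation across the three cultures, is **1 fmol of ascr#3 per worm per hour** for young adults incubated in water.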